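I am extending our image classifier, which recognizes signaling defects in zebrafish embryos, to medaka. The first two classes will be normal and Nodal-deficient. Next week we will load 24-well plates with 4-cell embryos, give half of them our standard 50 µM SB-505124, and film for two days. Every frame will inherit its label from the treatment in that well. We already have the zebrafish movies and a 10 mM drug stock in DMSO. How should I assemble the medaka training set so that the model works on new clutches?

Change the dosing time before collecting any images. Medaka that receive SB-505124 before becoming blastulae have been reported to disintegrate, for unknown reasons. Your zebrafish schedule could therefore fill the Nodal class with debris and teach the model to recognize death. Build the set as follows.

1. Part the eggs with forceps, keeping their chorions intact.
2. Plate them without drug at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
3. Inspect them about 6–8 hours after fertilization and select blastulae, stages 10–11. Set younger embryos aside. Do not delay until gastrulation, because Nodal will already have acted.
4. Bring treated wells to 7.5 µM, with no later washout. The chorion does not make your zebrafish dose necessary. Stock volume is final volume multiplied by final concentration and divided by stock concentration, giving 0.75 µL per mL. Give siblings the same amount of DMSO.
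5. Acquire a frame every 5 minutes at 28 °C, from roughly 8 to 45 hours after fertilization.
6. Confirm that treated embryos are whole, with lost somites, severe central nervous system defects and, in many cases, cyclopia. Give disintegrated embryos a separate label.
7. Assign defect labels only to frames in which defects are visible. Yolk, oil droplets and filaments make that difficult before late segmentation, so mark ambiguous frames as undetermined.
8. Reserve entire clutches for testing, so that no embryo contributes to both training and evaluation.

Run one plate first, since this recipe has support from only one strain in one laboratory and may not be optimal. If treated embryos collapse while controls thrive, recheck their stage at dosing. If they survive with mild defects, adjust the concentration and retain the blastula start.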